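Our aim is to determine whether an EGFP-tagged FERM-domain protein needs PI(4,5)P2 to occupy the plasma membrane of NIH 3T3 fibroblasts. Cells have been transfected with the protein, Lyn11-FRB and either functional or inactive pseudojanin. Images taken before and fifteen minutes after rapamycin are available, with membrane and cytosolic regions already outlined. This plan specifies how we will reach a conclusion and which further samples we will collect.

The outcome will be L = 100 × M/(M + C), where M and C denote mean membrane and cytosolic fluorescence.

Our first analysis will ask whether Lyn11-FRB alone lowers L. Such a shift would be common to both enzyme arms and would vanish on within-cell normalization, potentially favoring a false verdict of independence. Its frequency and mechanism are unknown. We will therefore compare unnormalized L among protein-only, protein-plus-anchor and complete-system cultures, matched for expression, total DNA and time since transfection. Separate EGFP cultures will set the lower limit.

If L is unaffected and well above that limit, we will read the rapamycin response as a measure of short-term retention. Otherwise, we will try a lower anchor dose or another tether, requiring restored localization and preserved reporter release.

Any small or absent response will trigger an anchor-free experiment comparing constitutively active 5-phosphatase IV, its inactive form and no enzyme at approximately 14 hours. Separate wells must show PI(4,5)P2 reporter loss and phosphatidylserine reporter retention. A decrease unique to active enzyme will count as evidence of dependence, whether direct or indirect.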